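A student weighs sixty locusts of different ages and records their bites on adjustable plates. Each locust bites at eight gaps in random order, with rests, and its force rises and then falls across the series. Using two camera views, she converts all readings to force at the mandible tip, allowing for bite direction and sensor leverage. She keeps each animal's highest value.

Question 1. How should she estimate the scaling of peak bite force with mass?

She should regress the logarithm of those highest values on log body mass and report the slope with its confidence interval. Each locust contributes one point to

log F = log a + b log m,

where F is peak tip force, m is mass and b is the exponent. She should inspect the residuals for curvature, unequal spread and outliers, as in any regression. To test geometric similarity, she can ask whether the interval for b includes two-thirds, the value expected when force follows muscle cross-sectional area and shape stays constant.

Question 2. Young locusts open wider at any given gap. Why does she need no correction for opening angle?

Angle causes trouble when a bite at an imposed gape stands in for an animal's maximum. Different sizes may then fall short by different fractions. Because the best angle can itself vary with size, that design calls for estimating the optimum in each size class, and a shared curve can move the exponent in the wrong direction.

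Here, however, every locust was tested across a series in which its force rose and fell. Its peak was therefore bracketed and measured directly. Whether young and old animals peaked at the same angle makes no difference to the regression, since each is already represented at its own best opening. A muscle model would add assumptions with no shortfall left to repair.

Question 3. Was converting to tip force still worthwhile, and what should her report contain?

Yes. Even at the best gape, an oblique bite registers too little force, and contact nearer the joint gives more force than contact at the tip. Dividing by the cosine of the misalignment, multiplying by contact out-lever over tip out-lever, and correcting sensor leverage makes the animals comparable. She has done this already. Her report should describe that conversion, the gaps, the rests and the selection of peaks, followed by the mass range, sample size, exponent and interval.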